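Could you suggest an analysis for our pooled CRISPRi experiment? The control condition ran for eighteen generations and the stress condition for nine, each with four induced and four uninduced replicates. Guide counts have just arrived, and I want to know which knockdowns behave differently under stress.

Dividing log2 fold changes by generations is tempting, but plateauing guides would become false stress hits. Plot control against stress. Unless the trend is straight with slope two, calculate doublings, n = m + log2((x + 0.5)/b), from generations (m) and induced (x) and mean uninduced (b) counts per million. Align all eight induced samples together by cyclic LOESS, giving n*. Rebuild counts as b × 2^(n* − m), restore read totals and round. Test condition-by-exposure interactions, using induction status if the new slope is near one, or induced generations if near two. Validate hits individually, because this unbenchmarked correction can erase global differences.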